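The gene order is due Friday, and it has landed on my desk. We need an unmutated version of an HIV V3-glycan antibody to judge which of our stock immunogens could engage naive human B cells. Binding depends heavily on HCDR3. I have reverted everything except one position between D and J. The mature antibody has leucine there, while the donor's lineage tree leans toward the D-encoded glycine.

Whose cells am I modeling? They belong to future vaccinees, who make their own junctions, and the tree describes just one donor. Keeping leucine could also exaggerate binding. So I will pull deep repertoires from several HIV-unexposed people and search for this reverted D-J stretch, with identical spacing and a wildcard at that position. Each clonotype gets one vote per donor, and all twenty amino acids are eligible. The winner goes into Friday's order, even if it is a third residue that binds worse. I will mark a near tie or disagreement among donors as unresolved.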